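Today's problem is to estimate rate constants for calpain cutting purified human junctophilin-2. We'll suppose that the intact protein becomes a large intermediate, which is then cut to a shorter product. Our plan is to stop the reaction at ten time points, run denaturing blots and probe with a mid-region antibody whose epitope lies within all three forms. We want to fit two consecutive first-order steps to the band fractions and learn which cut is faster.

Before fitting anything, ask what the equations count. They count molecules, and our bands measure antibody signal. In these digests, a mid-region antibody shows intact junctophilin-2 and its largest fragment strongly, but gives weak bands for shorter fragments that are readily seen with Coomassie. If we undercount the final product, dividing by the lane total inflates the other two fractions. We can then get smooth curves with wrong rate constants. Shorter exposures and loading controls won't repair that.

Here is what we do. First, try calpain at 0.01, 0.1, 1 and 10 U/ml, and pick a digest containing all three forms. Establish what each band is by mass spectrometry and with antibodies against the middle and the two ends.

Second, and this matters most, run several dilutions of that same digest for Coomassie staining and for blotting. Divide each stain intensity by the mass calculated from that form's sequence. You now have approximate relative molar amounts that owe nothing to the antibody.

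Third, compare each fragment-to-intact ratio between the methods. If they match, you can fit the raw fractions.

Fourth, if they don't, attempt a calibration. A form's response factor is its blot signal divided by its relative molar amount. Divide every time-course band by its own factor, and only then calculate fractions.

Fifth, make a separate digest and see whether the corrected blot reproduces its stain. There's no guarantee that factors will survive a change of sample. If the short product is scarcely above background, try another antibody, since dividing by a tiny factor magnifies noise.

What can we fit in the meantime? We can compare the intact band with its own value at time zero and fit I(t)/I(0) = exp(−k₁t). So we report k₁ that way, and fit the full model to band fractions only once they have passed the check.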